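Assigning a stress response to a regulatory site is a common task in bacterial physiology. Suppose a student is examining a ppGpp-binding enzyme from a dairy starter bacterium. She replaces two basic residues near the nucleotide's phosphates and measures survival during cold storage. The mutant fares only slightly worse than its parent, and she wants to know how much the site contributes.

Most people would first call the site minor and look elsewhere. However, removing phosphate contacts can leave guanine recognition intact. At Site 1 of E. coli RNA polymerase, such an allele understates damage sensitivity, whereas the guanine-pocket mutant β′ K615A I619A D622A Q623A approaches ppGpp-null sensitivity. The student should map contacts in her enzyme's working state, then remove base recognition and packing plus one backbone contact. This design remains a hypothesis for other proteins, so she must confirm that the purified mutant still functions but has lost binding before comparing survival again.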